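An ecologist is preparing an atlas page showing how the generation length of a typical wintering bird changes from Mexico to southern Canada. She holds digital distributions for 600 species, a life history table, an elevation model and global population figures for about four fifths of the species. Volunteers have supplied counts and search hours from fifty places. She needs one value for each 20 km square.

Begin with what a perfect census would give. A square holds S species, each with n individuals and log generation length t. Each species' share is p = n/Σn, and the desired mean is Σpt.

Write each share as an equal part plus a departure, p = 1/S + d. The departures sum to zero, so with T = Σt/S,

Σpt = T + Σd(t − T).

Distributions supply the species list, and hence T. The remainder is systematically positive or negative only if locally common species tend to have longer or shorter generations. In winter birds that association can be close to zero, so T carries little bias.

Now try to recover the remainder from global population divided by range area. Normalized within the square, this gives shares p + e, where e is the error, and the estimate becomes

Σpt + Σe(t − T).

The errors can be large because each species is assigned the same density at its margins as in its strongholds. One wrongly dominant species can drag the whole mean toward its own value. She would be accepting substantial error to remove a small bias, so she should start with equal weights.

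1. Clip winter distributions to each species' elevation limits and overlay them on equal-area squares.
2. Retain all species, including those lacking population figures.
3. Take logs of generation length and map Σt/S.
4. Divide volunteer counts by search hours. Within each place, correlate log abundance with t. A strong relationship warns that the traits of common species will be underrepresented.
5. Reserve widely separated places, compute Σnt/Σn from their corrected counts, and regress mapped on observed values, recording R² and slope.
6. Switch weights only if this validation improves when both versions use the same species.

Mapped differences may be less than half the observed ones. Support for this approach is limited and rests on imperfect counts that may favor equal weights, which makes her own validation important.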